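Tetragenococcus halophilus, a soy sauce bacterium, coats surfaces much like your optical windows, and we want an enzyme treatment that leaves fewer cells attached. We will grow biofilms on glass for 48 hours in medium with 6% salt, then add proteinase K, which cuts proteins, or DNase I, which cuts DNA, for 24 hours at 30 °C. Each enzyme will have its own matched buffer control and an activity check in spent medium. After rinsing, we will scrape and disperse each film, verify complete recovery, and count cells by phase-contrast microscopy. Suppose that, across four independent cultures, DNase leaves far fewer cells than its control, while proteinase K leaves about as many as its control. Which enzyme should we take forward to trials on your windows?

A lower count after DNase could mislead you if the enzyme changed how cells were detected without changing how many were attached. With a general biofilm stain or a DNA dye, digesting extracellular DNA would remove signal even if every cell stayed put. You are counting the cells themselves, though, after dispersing the film and verifying recovery. Tetragenococcus naturally forms pairs and tetrads, but any extra clumping in the DNA-rich control would tend to lower its count, making DNase look less effective than it is.

The enzymes may also change during 24 hours at 30 °C. Salt reduces DNase I activity, and proteinase K can slowly digest itself. Your checks in spent medium address whether each works in those surroundings, and a large fall with DNase would show that it worked for long enough. The magnesium and calcium usually supplied with it can affect adhesion, but its matched buffer control accounts for that.

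Meanwhile, the bacteria can go on dividing, detaching and settling again. Proteinase K might release some cells while supplying peptides that feed others, or remove surface proteins that are later replaced. An unchanged count therefore would not prove that proteins play no part in attachment. Your choice does not depend on that claim, however. You want fewer cells attached after treatment and rinsing, and your count measures exactly that, with any regrowth included. A large difference across four independent cultures is also unlikely to come from one unusually fragile film. Whether it carries over to our window surfaces is what the next trials are there to establish.

On those results, take DNase I forward. I am confident that it is the better supported choice under the conditions you describe, because it leaves far fewer attached cells than its own control and proteinase K does not. The comparison is sound as it stands.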